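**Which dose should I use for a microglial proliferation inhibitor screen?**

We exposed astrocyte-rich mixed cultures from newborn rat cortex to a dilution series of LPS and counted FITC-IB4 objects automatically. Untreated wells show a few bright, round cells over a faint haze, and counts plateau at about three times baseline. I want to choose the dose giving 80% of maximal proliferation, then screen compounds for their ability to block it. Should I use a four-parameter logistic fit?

**Best answer**

Your untreated wells show only round cells, although many microglia there should be ramified. They may be hidden in that haze. IB4 can label them too weakly to separate them from astrocytes, so LPS could triple your count just by making existing cells round and bright. Your screen would then select compounds that prevent rounding.

Rebuild the curve before choosing a dose. Stain sister cultures together for Iba1, IB4 and nuclei, making sure Iba1 resolves thin branches in untreated wells. Acquire at least ten random fields per culture with identical settings, ignoring the lectin when selecting them. At each dose, plot Iba1-positive cells per area and, separately, the share of them that are round and IB4-bright. A lower lectin threshold would only bring in the haze as well.

How many cells IB4 misses has not been established, so check what proportion of your untreated Iba1 cells it finds. Fit your logistic curve to total density only if that rises, and confirm division with EdU before calling the rise proliferation.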